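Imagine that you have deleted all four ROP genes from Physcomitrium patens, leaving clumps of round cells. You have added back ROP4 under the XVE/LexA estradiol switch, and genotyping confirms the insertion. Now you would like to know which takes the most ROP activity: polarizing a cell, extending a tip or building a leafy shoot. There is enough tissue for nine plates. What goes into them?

Spend six plates below one nanomolar: 0.02, 0.07, 0.2, 0.4, 0.6 and 0.9. The whole recovery can happen there, one doubling separating developmental states, so tenfold dilutions would merge your thresholds. The others get solvent, 5 nanomolar and one micromolar. Why so high? Lines differ, and you can't claim a plateau or failure without it. If it improves expression or rescue, explore between one nanomolar and one micromolar. Then rank the processes by the dose where you first see each. RT-qPCR may not distinguish the low doses, and expression may never reach the four native genes' total.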